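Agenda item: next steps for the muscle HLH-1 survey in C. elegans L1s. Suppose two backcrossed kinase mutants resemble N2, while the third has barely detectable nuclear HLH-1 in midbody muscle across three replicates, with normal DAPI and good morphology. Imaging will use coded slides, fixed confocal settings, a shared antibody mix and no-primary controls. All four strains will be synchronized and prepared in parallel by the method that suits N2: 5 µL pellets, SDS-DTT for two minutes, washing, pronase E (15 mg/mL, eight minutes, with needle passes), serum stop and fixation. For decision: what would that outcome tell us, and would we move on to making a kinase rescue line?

SDS-DTT and pronase are there to let antibody through the cuticle, but they are acting on unfixed animals, and how far they get depends on the cuticle they meet. Two minutes and eight minutes suit N2. A kinase mutant with altered collagen crosslinking or surface composition could receive quite a different effective treatment from the same tubes. A tougher cuticle could keep antibody out, while a weaker one could let detergent and protease injure the muscle and degrade HLH-1 before fixation. The needle passes add to this, because breakage depends on how much the cuticle has softened.

Good morphology argues against gross overdigestion, although a transcription factor could be lost before the tissue looks damaged. It says nothing against underdigestion, since a poorly opened worm would look excellent. Normal DAPI doesn't settle access either, because a small dye enters where an antibody cannot. The midbody may be especially vulnerable if antibody enters mainly through the ends or local breaks.

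Coded slides, fixed settings and a shared mix remove scorer bias and most imaging and reagent variation. Matched pellets keep the enzyme load comparable, and the no-primary slides measure background. None of these reveals a strain-specific failure of staining, which would repeat faithfully three times. The two normal mutants show only that the method suits those two strains.

So the outcome would tell us that HLH-1 is less detectable in this mutant under this preparation. Real loss remains possible, but a rescue line wouldn't distinguish it, because restoring the kinase could restore the cuticle and the staining together.

I would hold the rescue line and first co-stain the mutant and N2 for an unrelated nuclear protein of similar abundance, using an antibody of the same class and scoring the same midbody muscle nuclei. If that signal is normal where HLH-1 is faint, specific loss becomes the better reading and we make the line. If both are faint, we switch to freeze-cracking without protease and build the line only if HLH-1 stays low once the control stains properly.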